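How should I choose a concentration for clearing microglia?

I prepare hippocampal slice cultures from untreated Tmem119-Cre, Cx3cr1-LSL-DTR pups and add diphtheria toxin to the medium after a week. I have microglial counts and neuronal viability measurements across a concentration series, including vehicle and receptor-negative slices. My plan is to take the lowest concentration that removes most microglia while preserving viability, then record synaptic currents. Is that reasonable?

Yes, go ahead with that plan.

This cross needs wider checks when toxin is given systemically to a living mouse. Lung interstitial macrophages express both driver genes and can be killed at doses well below those that reduce microglia, which complicates any whole-animal result. Your donors were untreated, and the toxin first meets the tissue in a dish. No lung cells are exposed, so an organ survey or a lung-depletion control would add nothing.

Choose the lowest concentration that gives the loss you need, provided receptor-negative slices remain healthy at that concentration. Confirm that microglia are still depleted on the day of recording, and count through the depth of the slice where you will patch. Record from vehicle-treated slices and toxin-treated receptor-negative slices as well, matching their time in culture. Spread each pup's slices across treatments and account for the donor in your analysis.

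Repeat the concentration series when you change toxin lots, since potency can vary.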